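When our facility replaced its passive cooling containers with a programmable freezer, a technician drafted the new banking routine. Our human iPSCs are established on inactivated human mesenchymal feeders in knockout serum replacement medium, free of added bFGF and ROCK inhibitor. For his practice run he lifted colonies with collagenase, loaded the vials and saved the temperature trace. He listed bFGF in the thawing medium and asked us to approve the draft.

The harvest and thawing medium both need revising, however good the cooling trace looks. Keeping clumps intact is sensible elsewhere, but on these feeders single cells tend to return more colonies. He should disperse the colonies with Accutase, strain the suspension, and freeze one well per vial with DMSO. He should also delete bFGF from the entire recovery period, because here it reduces colony formation by single cells. Support for the harvest change is modest, so he should put both preparations through one freezer run and compare colonies per harvested well around day 12.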